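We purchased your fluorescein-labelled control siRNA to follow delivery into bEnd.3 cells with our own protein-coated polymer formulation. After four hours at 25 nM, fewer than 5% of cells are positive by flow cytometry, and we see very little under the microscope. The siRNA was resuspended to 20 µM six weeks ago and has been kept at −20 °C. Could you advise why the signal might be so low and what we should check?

The likeliest cause is weak fluorescein signal, which can hide real uptake. Fluorescein dims in acidic endosomes, is quenched when tightly packed in polymer, and bleaches quickly, so 25 nM can be hard to detect. Six weeks at −20 °C should be fine if the stock was kept dark and nuclease-free, without repeated thawing.

The quickest check is to deliver the same siRNA with a lipid reagent such as RNAiMAX, alongside your coated and uncoated formulations at 25 and 100 nM. Include untreated cells, read at four to six hours, and compare median fluorescence as well as percent positive, since a gate can miss a small overall shift.

If the lipid control is also dark, measure the diluted stock's fluorescence at pH 7.5 to 8 and check your instrument settings (488 nm excitation, about 520 nm emission). If only the coated particles are dark, the protein is probably reducing uptake or displacing siRNA, so titrate it down and check retention on a gel.

If both formulations are dark, measure their fluorescence before and after releasing the siRNA with heparin. A large rise indicates quenching, and diluting the labelled siRNA with unlabelled can reduce self-quenching. For routine tracking, a pH-insensitive label such as Alexa Fluor 647 is more sensitive, while housekeeping gene knockdown at 24 to 48 hours will confirm functional delivery.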